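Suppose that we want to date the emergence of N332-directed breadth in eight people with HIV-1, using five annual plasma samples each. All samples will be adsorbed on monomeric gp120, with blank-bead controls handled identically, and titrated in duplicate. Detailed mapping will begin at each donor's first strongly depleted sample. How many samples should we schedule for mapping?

Dilution during adsorption is the obvious worry, but the matched blank beads account for it. More important is that entry to mapping depends on binding a protein outside its native assembly, where interactions needing support can vanish. An uncleavable form of the protease matriptase, for example, responds to its membrane-bound partner but not the soluble version, probably because the two must share a membrane.

Here the soluble substitute is gp120. N332 antibodies that prefer trimers, or perhaps viral glycans, could go unnoticed, making onset appear late or absent.

Poor depletion is no reason to skip N332 testing, as it may affect up to half of dependent broad plasmas. Schedule all forty samples, testing each that neutralizes against single and double supersite glycan knockouts in at least four backgrounds. Results vary among laboratories, and early, narrow responses may differ, so compare both assays at every visit and date onset from consistent knockout losses.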